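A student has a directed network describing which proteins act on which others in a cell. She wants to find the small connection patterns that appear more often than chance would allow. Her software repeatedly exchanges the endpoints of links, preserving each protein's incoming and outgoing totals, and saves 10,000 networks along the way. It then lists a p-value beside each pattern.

**1. Most people would simply accept the smallest p-values. Why is that premature?**

Every saved network is derived from the one before, so the sample may hold far less information than its size suggests. Its spread tends to be too small, and significance can shift enormously on repetition. One run yields only candidate motifs.

**2. How should she find out whether her results hold?**

She should run four chains or more, each with its own seed, and store the counts from every network. Histograms, means, standard deviations and verdicts should agree. Otherwise she needs more exchanges before and between samples, and must leave significance unresolved if that does not help. Nobody knows how widespread the problem is, so she has to check her own network.

**3. Does a reproducible result mean that a pattern has more copies than expected?**

It may not. Many programs test concentration, meaning copies divided by all connected subgraphs of equal size. Randomization alters that total too, so a pattern can have fewer copies yet a larger share. She should choose her measure beforehand, calculate both, and name the one she reports.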